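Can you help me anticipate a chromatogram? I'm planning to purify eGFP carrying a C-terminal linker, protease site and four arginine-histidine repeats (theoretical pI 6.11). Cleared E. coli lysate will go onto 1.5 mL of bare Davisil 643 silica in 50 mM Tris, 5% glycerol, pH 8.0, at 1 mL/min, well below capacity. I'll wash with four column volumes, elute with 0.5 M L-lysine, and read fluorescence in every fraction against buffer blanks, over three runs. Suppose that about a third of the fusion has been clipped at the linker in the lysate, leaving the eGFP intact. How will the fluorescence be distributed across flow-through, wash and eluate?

Your fluorescence follows the eGFP, while retention depends on the tag, so clipping creates two about equally bright populations. At pH 8 both silica and the eGFP body are negatively charged. The intact fusion can still bind through its local cluster of arginines, despite its overall pI, but the clipped protein has lost that anchor.

One possible complication is that clipped eGFP sticks anyway, directly or by dimerising with bound fusion. That would have to survive four column volumes of washing to inflate the eluate. With charge repulsion and eGFP's weak dimerisation, I would expect slight tailing at most. The freed tag may bind, but it is nonfluorescent and you have ample capacity.

The other is unequal brightness between fractions. eGFP dims appreciably as the pH approaches 6, but is near maximal at 8, so this shouldn't matter with the lysine adjusted to your buffer's pH. Lysate flavins will add some flow-through signal that buffer blanks won't remove, although that is minor with reasonable expression.

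Expect about one third of the recovered fluorescence in the flow-through and early wash combined, a fall towards baseline by the end of the wash, and about two thirds in the lysine peak. The split between flow-through and wash depends on your load volume: if it is smaller than the column's liquid volume, roughly 1 mL, most clipped eGFP will emerge in the first wash fractions. Sum signal times volume when comparing them. That early peak would reflect lost tag, so more silica would not recover it.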